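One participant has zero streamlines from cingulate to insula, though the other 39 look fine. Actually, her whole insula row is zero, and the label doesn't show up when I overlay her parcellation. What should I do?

Her insula label is missing, so those zeros are a processing error. Open her original parcellation over the T1 to find where it disappeared.

If the insula is there, it was lost during conversion or resampling. Check that she has the same atlas and lookup table as the others, then redo labelconvert and the transform into diffusion space with nearest-neighbor interpolation. If it's absent there too, check the segmentation log and skull strip, fix the fault and rerun.

Then rebuild her matrix. You can reuse whole-brain streamlines unless the tissue masks changed, but must retrack if the insula was a seed or target. Count voxels per label in all 40 to catch partial losses, and if hers can't be recovered, record those connections as missing rather than zero.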